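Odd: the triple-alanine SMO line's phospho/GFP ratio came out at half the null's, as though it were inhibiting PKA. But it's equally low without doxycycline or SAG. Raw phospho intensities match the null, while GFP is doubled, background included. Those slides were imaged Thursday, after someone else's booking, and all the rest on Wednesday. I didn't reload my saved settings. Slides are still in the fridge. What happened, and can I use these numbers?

The GFP acquisition settings almost certainly differed on Thursday, probably in exposure, gain or laser power. Doubled background points to the microscope, and doubling the denominator explains the halved ratio, even without doxycycline or SAG. Comparing the two days' image metadata should show what changed.

Don't use those ratios to compare lines. Reload your saved settings and reimage the slides soon, on fresh fields, with null and wild type in the same session. I'd expect the mutant to match the null, as its raw phospho signal already suggests.

If the slides have faded, restain a fresh set. Rescaling is only a provisional fix, and requires unsaturated images and a known linear change such as exposure time.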